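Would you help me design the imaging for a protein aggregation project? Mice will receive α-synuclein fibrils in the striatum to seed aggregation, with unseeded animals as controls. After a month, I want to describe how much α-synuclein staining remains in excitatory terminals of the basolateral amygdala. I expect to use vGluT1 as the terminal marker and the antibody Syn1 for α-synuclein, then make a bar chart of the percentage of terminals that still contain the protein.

That percentage arises when each terminal's brightness is compared with a cutoff, so it reflects the antibody and the scoring as well as the protein. In your model, Syn1, which binds residues 91–99, labels about a quarter of vGluT1 terminals. Syn9027, which binds residues 130–140, labels about three quarters. Mean intensity falls by roughly a third with both, and terminal density is unchanged. Your chart would suggest that most terminals are empty when most still stain, so use both antibodies, starting with a few animals per group.

1. Stain adjacent sections in one run, each for vGluT1 and one antibody. Include negative controls, ideally knockout tissue.
2. Select terminals by vGluT1 alone and count their density. Outline 20 per image and measure background-subtracted α-synuclein intensity.
3. Score the positive fraction, keeping each antibody's cutoff fixed across groups. Average within animals, and calculate percent intensity loss as 100 × (1 − seeded mean / unseeded mean).
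4. Divide each terminal's intensity by that antibody's unseeded mean. Compare the scaled distributions at several identical cutoffs above background.

If the gap closes, it comes from scoring, and intensity should lead your report. If it persists, try antigen retrieval, a treatment that can expose hidden binding sites. Greater Syn1 recovery in seeded than in unseeded tissue points to masking, while any other outcome leaves the cause open.

The scientist wrote back, "Why do they disagree, though? Don't I need to know that first?"

The expert replied, "The cause hasn't been established. Aggregation might hide Syn1's site, or a moderate real loss might drop many terminals below just one antibody's cutoff. In either case, a Syn1-negative terminal can't be assumed empty, so the plan stays the same. Order Syn9027, and chart intensity and positive fraction for each antibody."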